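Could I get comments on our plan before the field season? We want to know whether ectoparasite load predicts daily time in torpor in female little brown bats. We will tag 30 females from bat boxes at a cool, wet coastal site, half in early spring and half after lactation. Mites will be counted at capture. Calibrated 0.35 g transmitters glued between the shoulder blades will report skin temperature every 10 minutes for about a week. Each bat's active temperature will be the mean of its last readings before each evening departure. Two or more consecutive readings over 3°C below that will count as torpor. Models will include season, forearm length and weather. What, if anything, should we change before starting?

Picture one tagged female over a day. She cools in the box, remains torpid for some hours, rewarms towards dusk and leaves. Your measure of torpor depends on a reference taken at the very end of that sequence, so we should ask what those readings represent.

She must be warm to fly, which makes the idea sensible. However, a small bat can rewarm in a few tens of minutes, and skin can lag behind the core. With readings ten minutes apart, the last ones may fall partway up that climb. If her true active skin temperature is 35°C but those readings average 30°C, her threshold drops from 32°C to 27°C, and shallow torpor disappears.

That error need not be random. Bats that stay torpid until just before departure would get the lowest thresholds, and this is especially plausible in a cool spring. If mites influence when bats rewarm, the error could distort the very relationship you are testing.

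The other worries look smaller. The transmitter is around four to five percent of a typical female's mass, which is reasonable for a week. Cold air can depress skin readings, but boxes offer shelter and weather is in your models. Requiring two consecutive readings guards against brief glitches. Mite loads may differ between seasons, but you already adjust for season, and one count should reasonably represent a week. Thirty bats will limit you to detecting fairly strong associations, without invalidating the design.

I would therefore change the reference and keep the rest. Define each bat's active temperature from stable, warm plateaus while she is in the roost, excluding readings that are still rising, and retain your 3°C rule. As a check, plot the first few bats' traces to confirm that such plateaus are identifiable. I am fairly confident this is the safer definition, although the bias is an expectation whose size your traces will reveal.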